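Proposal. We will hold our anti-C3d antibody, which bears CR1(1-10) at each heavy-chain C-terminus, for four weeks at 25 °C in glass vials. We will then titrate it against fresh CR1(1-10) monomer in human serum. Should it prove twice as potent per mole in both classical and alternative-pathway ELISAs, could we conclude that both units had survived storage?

Review. Your benchmark treats linked units as though they worked independently. On closely spaced targets, attachment of one can help the other to bind, so an intact molecule may far exceed the sum of its parts, and a damaged one may merely equal it.

The alternative pathway offers such targets in clustered C3b. A twofold result there would suggest lost bivalency, and you would be declaring a deteriorating protein stable.

Intact fusions of this design beat the monomer about 6- to 12-fold in that pathway, probably by gripping neighbouring C3b molecules. The classical pathway shows no comparable synergy, so passing it cannot clear the sample. Please specify separate provisional ranges for the molar ratio of monomer IC50 to fusion IC50: 4-15 for the alternative pathway and 1-3 for the classical. State that an alternative ratio of 1-3 will prompt a check for clipping.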